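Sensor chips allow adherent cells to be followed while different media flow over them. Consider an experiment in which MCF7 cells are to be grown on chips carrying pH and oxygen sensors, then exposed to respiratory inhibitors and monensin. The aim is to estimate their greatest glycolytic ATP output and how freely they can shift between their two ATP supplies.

Each rate comes from acid accumulating while the flow is paused. After buffering and respiratory corrections, the usual calculation assigns all remaining acid to glycolysis. Yet with these drugs, MCF7 cells lacking sugar can yield around one sixth of the glucose capacity, enough to score about 30% for flexibility on a fuel that cannot feed glycolysis.

Measure this floor on parallel chips. Following 25 minutes of starvation, perfuse one group with 10 mM glucose and another with just 2 mM glutamine. Introduce 1 µM each of rotenone and myxothiazol, and lastly 100 µM monensin. Treat cell-free chips identically.

The ordinary calculation holds if attached, glutamine-fed cells match the empty chips after monensin while glucose-fed cells respond. When they clearly exceed the empty chips, state the floor and compute glycolytic capacity, total capacity and flexibility with and without it. Subtraction remains an unvalidated estimate, so both versions belong in the report. Where they lead to different conclusions, assay lactate from both groups over the same post-drug period as the acid, and discount only acid clearly in excess of lactate.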